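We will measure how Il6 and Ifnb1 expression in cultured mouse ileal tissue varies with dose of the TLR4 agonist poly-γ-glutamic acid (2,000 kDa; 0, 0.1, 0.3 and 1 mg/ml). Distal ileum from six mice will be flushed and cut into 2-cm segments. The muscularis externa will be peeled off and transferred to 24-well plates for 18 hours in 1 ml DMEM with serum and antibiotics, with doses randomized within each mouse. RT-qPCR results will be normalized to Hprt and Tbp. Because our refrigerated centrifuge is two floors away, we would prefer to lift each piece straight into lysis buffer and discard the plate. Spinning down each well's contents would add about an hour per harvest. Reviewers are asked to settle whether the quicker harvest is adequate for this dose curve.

What you would lose by lifting the tissue is whatever has left it in 18 hours, so I am looking for a loss large enough to bend the curve. Ileal mucosa sheds cells heavily in culture, which would make a spin attractive, but you peel the muscularis away from it first. What enters the well is a coherent sheet of smooth muscle, with its plexus and resident macrophages embedded in matrix, and it should still lift out whole.

Could the treatment loosen it? Polyglutamate binds some calcium, but weakly compared with a dissociating agent such as EDTA, and your medium supplies calcium and magnesium with no added digestive enzyme. I see no good reason to expect disintegration. Some macrophages could crawl out, perhaps differently across doses, but they tend to stick to plastic, so spinning the medium would mostly miss them too. The pellet would probably be largely debris and damaged cells from the cut edges. Secreted IL-6 and interferon stay in the medium, but you are measuring transcripts in the tissue, and Hprt and Tbp account for differences in the amount recovered.

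The lifted piece also carries a film of medium into the lysis buffer. A large polyanion could follow the RNA and inhibit the enzymes at higher doses. The volume is small, and purification and normalization should limit any effect, so this merits no more than a rinse. Centrifuging would not remove that film anyway.

Last comes the RNA itself. Il6 and Ifnb1 messages are short-lived, and Il6 responds to handling, so an extra hour gives them a chance to change, whereas immediate lysis preserves them as they were.

I am confident the quicker harvest is adequate for this dose curve. Dip each piece briefly in cold PBS, put it straight into lysis buffer, and skip the spin.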